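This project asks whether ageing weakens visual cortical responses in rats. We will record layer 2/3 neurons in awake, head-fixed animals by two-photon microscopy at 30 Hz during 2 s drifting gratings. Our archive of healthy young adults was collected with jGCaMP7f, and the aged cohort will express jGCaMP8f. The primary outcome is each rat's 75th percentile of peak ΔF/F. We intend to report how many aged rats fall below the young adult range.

Before classifying any aged rat, we will establish the normal range in healthy young rats expressing jGCaMP8f, using the same stimulus and frame rate. Comparison with the unadjusted archive could make the indicator change look like severe ageing.

In anaesthetized mouse V1 under these imaging conditions, jGCaMP8f gives only about 0.4 times the grating peak of jGCaMP7f, against about 0.85 for jGCaMP8m and 1.9 for jGCaMP8s. All three respond more strongly to single spikes, so that property cannot guide conversion. Brief peaks escape 33 ms sampling, and faster decay probably reduces summation. The mouse ratios have limited support and may differ in awake rats, so they serve only as a planning guide.

1. All recordings, including the archive, will be processed alike. We will subtract 0.7 times the neuropil signal, calculate (F − F0)/F0 against the mean of the 0.7 s before onset, and take each cell's preferred-stimulus peak, using five trials throughout.
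2. Responsiveness will mean a stimulus-evoked increase by one-way ANOVA at P < 0.01, with no amplitude minimum. Decay fits will additionally require a trial-averaged peak four standard deviations above baseline.
3. Our conversion ratio will be the median young jGCaMP8f score divided by the median young jGCaMP7f score under matched conditions. Archived benchmarks will be multiplied by this ratio and shown for context.
4. Normal limits for amplitude and responsive fraction will come from the young jGCaMP8f controls, with one score per rat. Aged rats will be judged against these limits alone.
5. We will record a narrower field at about 120 Hz and compare its peaks with those obtained by keeping every fourth frame. Blank periods will undergo the same procedure to account for noise in maxima. We will not assume that faster acquisition restores archived amplitudes.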